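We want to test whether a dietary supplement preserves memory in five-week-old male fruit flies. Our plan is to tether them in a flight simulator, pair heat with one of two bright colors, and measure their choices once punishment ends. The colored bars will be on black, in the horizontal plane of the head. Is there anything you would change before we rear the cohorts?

I would check bar height first. In young females, eye-level color bars on black yield hardly any memory, whereas bars about 20° higher yield the most. Your layout could leave both diets scoring zero and conceal a benefit. If the advantage arises from greater attention to certain eye regions, it might shift with age or sex. Run untreated old males, heads leveled, in alternating groups with the same bars at 0° and +20°, and compare their unheated choices. Verify the better height in new males, then use it for both diets.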